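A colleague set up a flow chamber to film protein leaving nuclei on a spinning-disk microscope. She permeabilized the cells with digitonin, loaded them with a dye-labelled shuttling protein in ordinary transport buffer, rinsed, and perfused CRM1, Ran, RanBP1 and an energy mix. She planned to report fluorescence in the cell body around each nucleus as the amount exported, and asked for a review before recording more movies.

Fluorescence beside a nucleus need never have been inside it. Cargo can adsorb to cytoplasmic remnants during loading, resist rinsing and pass for exported protein.

She should repeat the run with 0.01% Triton X-100 in both the loading and export solutions, and follow nuclear cargo intensity divided by DNA stain intensity. Fear of leakage makes 0.1% BSA a tempting substitute, but even ten times that amount may block slightly less well. Triton's effect depends on dose, and nuclei can stay sealed and active at this level.

Experience with the additive is limited and does not cover dye-labelled cargo, so she should compare it with plain buffer and 1% BSA at fixed camera settings. After a full-length perfusion, a PARP antibody applied without further permeabilization should leave nuclei dark, while staining a chamber treated with 0.25% Triton. She should also confirm exclusion of cargo-sized dextran, dependence of loading on receptors and energy, and retention without export factors. Leakage would be her reason to use less detergent or 1% BSA.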